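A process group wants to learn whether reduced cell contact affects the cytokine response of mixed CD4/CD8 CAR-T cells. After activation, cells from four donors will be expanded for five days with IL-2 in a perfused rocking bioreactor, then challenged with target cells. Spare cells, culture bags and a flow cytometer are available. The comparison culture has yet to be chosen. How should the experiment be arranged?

The equipment that keeps these cells apart also controls much of their environment. When one intervention changes several inputs, cells can arrive at the final assay in a different physiological state, and the outcome is easily credited to whichever input the experimenter had in mind.

Here the reactor changes feeding, density and gas exchange along with motion. Cytokine output depends on activation state, so a comparison with an ordinary flask could either inflate or conceal an effect of contact.

In plates, gentle agitation can lower surface CD25 and ICAM-1 on activated primary CD4+ cells despite added IL-2, possibly by dispersing clusters. That direction cannot be assumed here. Laboratories find both lower and higher CD25 in perfused CAR-T cultures, and effects on ICAM-1 and clustering are not established.

The group must therefore measure its own baseline. Activate each donor's cells as one batch, then split them between the reactor and static bags, matching feeding, density and gas exchange as closely as possible. At the split, about 48 hours and harvest, record CD25 and ICAM-1 intensity and percent positive, together with clustering and viability. Include static samples with LFA-1 blockade to see whether limiting contact without motion shifts the markers similarly. If reactor and static baselines differ, report the cytokine difference as a combined effect of culture conditions, contact and activation state.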